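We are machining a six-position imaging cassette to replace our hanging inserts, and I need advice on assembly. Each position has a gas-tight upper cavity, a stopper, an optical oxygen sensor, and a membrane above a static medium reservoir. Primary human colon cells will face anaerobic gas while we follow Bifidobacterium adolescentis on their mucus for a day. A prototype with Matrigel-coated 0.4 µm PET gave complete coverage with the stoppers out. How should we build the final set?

Coverage in air does not predict survival under anaerobic gas when colonic cells are fed only from below. Your cassette shares that arrangement with an insert, so expect the prototype membrane to develop bare patches and possibly lose most cells once bacteria arrive. Build with 8 µm PET bearing roughly 5 µm of anchored, dried collagen. Without the film, the larger pores prevent a closed sheet.

1. Expose PET with 100,000 pores/cm² to plasma for 5 minutes. Treat for one hour with 5% aqueous 3-aminopropyltriethoxysilane, wash, treat for 30 minutes with 1% glutaraldehyde, and dry in air.
2. Dilute rat-tail collagen I to 1 mg/mL in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH equivalent to its acetic acid.
3. Back the membrane with silicone and cast 200 µL per 12 mm diameter mold, scaling by area for other openings. Allow 30 minutes at 37 °C.
4. Lift the mold, dry at 40 °C for 5 hours or longer, and wash three times in water.
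5. Bond to the oxygen-impermeable body with medical double-sided tape. Disinfect in 70% ethanol, dry, and wash with PBS.
6. Incubate each position with 500 µL of 1% Matrigel at 37 °C for 30 minutes or longer.
7. Grow cells under liquid for six days and under air for four. Throughout gas exposure, provide 33 ng/mL vasoactive intestinal peptide in Wnt/R-spondin/noggin medium containing 20 ng/mL Wnt-3a.
8. Seat the stoppers in an anaerobic chamber and transfer to a regular incubator. Your sensors should read below 1% oxygen by about 18 hours.

Experience with this support is limited to short cocultures and few donors. Qualify each donor with bacteria, fitting three positions with each membrane. Tile the full area, since death ratios conceal holes, and map mucus from center to rim with 1 µm beads. Any cytokine work needs sterile composite controls because the support elevates IL-8.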